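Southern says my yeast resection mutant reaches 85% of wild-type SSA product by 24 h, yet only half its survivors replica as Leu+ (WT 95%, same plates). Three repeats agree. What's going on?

Most likely, many of your Leu− survivors completed SSA but score poorly on replicas, since end joining is normally too rare to supply half. PCR across the reporter in a dozen from the nonselective plate, and restreak them on leucine dropout for three or four days.

- A product-sized band with late growth means slow growth or expression, so score later.
- A product-sized band without growth suggests a mutated or silenced LEU2. Sequence it, and test silencing with 5 mM nicotinamide.
- A parental, odd-sized or missing band suggests escape from cutting, end joining or failed PCR. Sequence the junction, moving the primers outward if needed.

To count SSA survivors, multiply your Leu− count by the fraction carrying the product and add the Leu+ count.

Check absolute survival on galactose versus glucose too. The Southern includes cells that repair but never divide again, so very poor recovery could let rare events dominate your colonies.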